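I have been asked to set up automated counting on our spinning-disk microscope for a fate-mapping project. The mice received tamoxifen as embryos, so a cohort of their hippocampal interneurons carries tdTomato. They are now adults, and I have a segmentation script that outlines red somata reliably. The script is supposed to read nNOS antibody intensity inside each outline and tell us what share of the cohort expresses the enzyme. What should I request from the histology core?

No intensity threshold will recover staining lost to the core's routine 4% paraformaldehyde (PFA), which could hide about half my positive cells. Less time in 4% may not help. I'll request brief fixation in 1% PFA, with no 4% even during perfusion. The evidence is limited, so I'll stain separate 4% tissue alongside. Lightly fixed pyramidal cells also show nNOS, which rules them out as the script's negative reference. For each mouse, I'll divide double-positive somata by all red somata and call that a minimum, since my outlines miss staining confined to processes.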